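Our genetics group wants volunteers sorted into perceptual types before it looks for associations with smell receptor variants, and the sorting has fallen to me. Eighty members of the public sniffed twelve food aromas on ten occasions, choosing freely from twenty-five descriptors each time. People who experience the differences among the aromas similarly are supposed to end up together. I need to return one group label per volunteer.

Everything depends on how I measure similarity between people. Clustering descriptor frequencies could separate someone who contrasts "fruity" with "earthy" from someone who calls the identical contrast "sweet" and "musty." We would then be seeking genes for word preference. Centering each descriptor wouldn't bring those columns together.

I'll therefore represent each person by their distances between aromas. After discarding trials with no smell, I'll compute their aroma-by-descriptor proportions and run their own PCA, centered and unstandardized, retaining 95% of the variance. Euclidean distances between scores give 66 values without the diagonal, which I'll divide by the largest. I'll correlate these between people and cluster on 1 − r.

Before trusting any groups, I'll see whether they recur in separate halves of the trials. I'll also inspect the matrices in case one pleasant-versus-unpleasant divide masks finer differences. If people match one another about as well as they match themselves, I'll report no evidence of types. Support for this measure is still slight, so I'd like direct dissimilarity ratings from a subset as a check.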